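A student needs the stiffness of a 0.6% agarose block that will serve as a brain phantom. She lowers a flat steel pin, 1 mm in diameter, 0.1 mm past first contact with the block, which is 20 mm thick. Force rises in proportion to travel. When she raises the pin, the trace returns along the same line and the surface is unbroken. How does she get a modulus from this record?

First establish whether the pin punctured the gel. After puncture, blunt tips can form conical cracks that steepen the slope enormously, and friction adds force too. Labs report mixed results there, so check punctured gels by imaging and withdrawal force.

Here the surface stayed intact and unloading retraced loading, so the deformation was elastic. A flat punch of radius a, pressed a distance d, meets force F = 2aEd/(1 − ν²). Taking Poisson's ratio ν as 0.5 gives slope k = 8aE/3. Fit k and report the modulus E = 3k/(8a), as usual.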